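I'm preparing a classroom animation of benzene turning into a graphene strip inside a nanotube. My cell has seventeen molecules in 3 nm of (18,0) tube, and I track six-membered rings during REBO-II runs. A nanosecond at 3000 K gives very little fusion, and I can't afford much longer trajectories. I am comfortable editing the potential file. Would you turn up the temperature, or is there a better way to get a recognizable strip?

Keep your present temperature, as extra heat destabilizes the tube. Your obstacle is tightly bound hydrogen, but you need to loosen it gently. The strip relies on hydrogen along its borders, and with too little you will probably animate a cage forming.

Find the exponent in the attractive C–H term, 1.4344 Å⁻¹, and replace it with 1.54. That lowers the bond energy from 4.53 to about 3.8 eV. Change nothing else, and let detached atoms stay and rebind.

Spend your budget on 1 ns runs from 1.50 to 1.57, spaced by 0.01, because coarser spacing could skip the successful range. After minimizing, pick a hexagon-rich product whose atoms lie, on average, within about 0.8 Å of their best-fit plane. For your 102 carbons, expect around thirty hydrogens still attached. Nudge the exponent upward if you see hydrogen-laden scraps, or downward if you see naked, curling rims.

Try a few fresh packings, as their effect is unknown. Tell your students that the chemistry was tuned, so the movie's timing and pathway are only illustrative.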